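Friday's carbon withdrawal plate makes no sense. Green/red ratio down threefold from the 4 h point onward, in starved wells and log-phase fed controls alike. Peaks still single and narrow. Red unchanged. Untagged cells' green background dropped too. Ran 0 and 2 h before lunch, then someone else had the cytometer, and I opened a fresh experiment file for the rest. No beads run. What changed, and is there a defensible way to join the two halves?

Almost certainly the green detector's voltage or gain was lower after lunch, because the new file loaded defaults or inherited the other user's settings. Starvation wouldn't affect fed controls, and a reporter change wouldn't lower untagged background. You can probably rescue the plate.

Compare the metadata of one morning and one afternoon FCS file, looking at the green channel's voltage and gain ($PnV and $PnG). Check compensation and area versus height too. If everything matches, ask whether the other user swapped the green filter. Reduced blue laser power is the remaining candidate if red uses a separate laser.

A gain change is multiplicative, so rescaling is defensible provided the signal stayed in the linear range and clear of background. Using uncompensated, linear values, subtract each session's untagged median from each channel and recalculate the ratios. Divide the fed controls' 2 h ratio by their 4 h ratio, then multiply all afternoon ratios by that single factor, which should be about three. This assumes the fed ratio is stable, so check that it's flat within each half. For an independent factor, run beads or one tagged culture at both recorded settings back to back. That still works now, and is more reliable than scaling from dim autofluorescence.

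If the settings don't explain it, or you want the simplest presentation, plot starved relative to fed at each time point after background subtraction. The instrument factor cancels, although you lose any change shared by both conditions. Either way, mark the break on the figure and state the correction. Repeat the experiment if your conclusion rests on a small change between 2 and 4 h.

Next time, reuse the same experiment file, check the settings after any handover, and run beads at every time point.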